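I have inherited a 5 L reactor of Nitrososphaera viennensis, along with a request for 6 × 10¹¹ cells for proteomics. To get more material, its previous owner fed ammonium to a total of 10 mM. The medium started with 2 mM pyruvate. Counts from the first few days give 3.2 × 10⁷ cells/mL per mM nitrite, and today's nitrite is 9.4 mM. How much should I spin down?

Multiplying gives 3 × 10⁸ cells/mL, or 2 L. But that assumes the early yield held, and the ammonium went up without any extra pyruvate. Although these cells fix CO2, they need pyruvate to scavenge their peroxide, and it is used up in the process. Once it runs short, division can stop while nitrite keeps climbing. On this recipe, I should expect a plateau near 1.8 × 10⁸ cells/mL.

So I need a count today. If it falls well below the prediction, I will add 3 mM pyruvate, bringing the total to 5 mM, half the cumulative ammonium. Little ammonium remains, so regrowth will also need a feed, with 1 mol of pyruvate per 2 mol. That ratio is a working recipe with an unknown minimum, so I will confirm recovery by counting and look for bacterial contaminants too.

If I have to harvest uncounted, I will plan on the plateau: 6 × 10¹¹ ÷ 1.8 × 10⁸ is about 3,300 mL. Assuming 80% recovery, I should take 4.2 L.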